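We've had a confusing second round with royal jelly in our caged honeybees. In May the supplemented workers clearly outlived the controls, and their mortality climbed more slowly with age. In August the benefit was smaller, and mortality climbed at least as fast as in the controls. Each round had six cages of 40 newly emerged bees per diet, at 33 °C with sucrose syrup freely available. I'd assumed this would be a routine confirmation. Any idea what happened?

My best bet is that the bees changed. Workers emerging in August often carry more Varroa and deformed wing virus, were reared on different pollen, and in some climates are starting to become winter bees. Compare the two control groups first. Shorter lives in August would suggest infection or poor larval nutrition, while longer lives would suggest better provisioned bees with less to gain from jelly. Check your mite records and whether you used the same colonies.

Next I'd suspect the jelly, since it deteriorates in storage and varies between lots. Similar controls with worse supplemented survival would point this way, especially if you reused May's jar or consumption fell.

The change in slope could also be noise. You have six independent units per diet, and one crashing cage or a few early deaths can tilt the fit. Fitted level and slope compensate for each other, so extra early deaths among May's supplemented bees could mimic slower aging. Before rerunning, plot each cage, then refit leaving out one cage at a time and, separately, the first two or three days. Analyze both rounds together, testing whether the diet effect on level and slope differs by round, with cage as a random effect. If the intervals are wide, the rounds may not really disagree.

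For the next round, take brood from at least three colonies with low mite counts and split each colony's bees across both diets, aiming for ten or more cages per diet. Compare the old jelly with a fresh lot if you have any left, freezing both in single-use aliquots. Replace food daily, weigh consumption against a feeder in an empty cage, rotate shelf positions and hold humidity near 60%. Freeze about 20 bees per colony at emergence so you can test for virus later. If your controls get only syrup, add a pollen or matched protein group, because the benefit may simply come from protein.

If fresh jelly doesn't restore the effect, repeat next May to test season. For now, you can say that survival improved in both rounds, but slower aging is unconfirmed. That claim needs a similar slope effect in independent rounds, since even tight intervals from one round leave out variation between rounds.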